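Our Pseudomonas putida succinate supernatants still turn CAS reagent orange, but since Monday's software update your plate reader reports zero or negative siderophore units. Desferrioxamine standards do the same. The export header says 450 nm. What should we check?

Check the measurement wavelength first, because the CAS assay should be read at 630 nm. The update has probably reset your protocol or loaded a default. Siderophore units measure the loss of the blue iron complex, whereas at 450 nm you see the orange free dye, so positive wells can absorb as much as the reference or more. The colour change shows that your chemistry is working.

Set 630 nm, turn off any reference wavelength subtraction and save the protocol under a new name. On a filter instrument, 620 nm is fine, but confirm that the software's filter list matches the installed positions.

Then read a fresh desferrioxamine series alongside uninoculated succinate medium, each mixed with CAS as usual. Raw absorbance should be highest in the blue medium reference and fall as desferrioxamine increases. If it does but the units are still wrong, check the well assignments and formula. It should be 100 × (Ar − As)/Ar, where Ar is the reference and As the sample, and the reference must not be subtracted as a blank.

If the header still says 450 nm, send technical support the export, protocol file and software version, and use a spectrophotometer meanwhile. Readings taken since Monday can't reliably be converted, so repeat those assays from saved supernatants.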